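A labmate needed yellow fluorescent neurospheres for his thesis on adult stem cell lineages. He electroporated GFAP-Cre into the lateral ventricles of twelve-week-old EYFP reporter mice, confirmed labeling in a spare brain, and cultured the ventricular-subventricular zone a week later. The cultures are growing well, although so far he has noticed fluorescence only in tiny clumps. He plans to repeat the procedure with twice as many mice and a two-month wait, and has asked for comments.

Neither change is likely to help. Electroporation from the adult ventricle labels mainly ependymal-layer cells and leaves the sphere-forming lineage essentially untouched, even with a GFAP promoter and a two-month wait. His clumps fit that picture, because such cells stop at five to ten per cluster and are lost on passaging. He should switch to tamoxifen induction in GFAP-CreERT2 reporter mice, allowing for recombination in deeper astrocytes. He can start with about three animals, count only full-sized fluorescent spheres, and confirm that they regrow after passage before planning a larger cohort.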